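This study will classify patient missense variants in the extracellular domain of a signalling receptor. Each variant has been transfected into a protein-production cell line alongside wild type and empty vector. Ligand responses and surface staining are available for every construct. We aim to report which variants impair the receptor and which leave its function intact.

These readings arise from both the variant and the cell that makes it. A production line can give a defective receptor normal signalling and surface expression, possibly by folding it unusually well. We will therefore retest every apparently normal variant in disease-relevant cells and an unrelated non-production line, matching constructs, readout and timing. Each host's benign and pathogenic controls will set its thresholds. Variants passing in both will be called normal, those failing in both damaging, and the rest host-dependent or indeterminate. Evidence for such masking is sparse, so we will report any disagreements between hosts.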